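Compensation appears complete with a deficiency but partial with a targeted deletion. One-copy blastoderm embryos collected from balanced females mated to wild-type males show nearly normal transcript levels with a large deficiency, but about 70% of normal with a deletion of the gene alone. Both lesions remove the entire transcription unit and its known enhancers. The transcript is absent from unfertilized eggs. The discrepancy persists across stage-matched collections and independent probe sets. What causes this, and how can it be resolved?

Most likely, the deficiency also removes a dosage-sensitive regulator of your gene, and with this cross I would first suspect that it acts through the mother. The targeted deletion is then the better estimate: 70% of normal means about 1.4-fold output from the remaining copy. I would consider these causes, in order:

1. A regulator is halved in the mother. A large deficiency can change what she puts into the egg, raising even purely zygotic transcription and making partial compensation look complete. Absence of your transcript from eggs does not exclude this. The effect depends on the deficiency, and is avoided by transmitting the lesion through the father. Two-copy siblings may also be high, but feedback could hold them near normal.

2. A neighboring repressor is halved in the embryo. Test smaller overlapping deficiencies that spare your gene, looking for increased expression. Confirm by adding a duplication covering the candidate but not your gene, which should bring deficiency embryos toward 70%.

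3. The stocks differ in background, or the deficiency stock carries an extra copy of the gene. Check copy number by ddPCR in outcrossed carriers, then backcross both lesions to one strain for five or six generations and use the same balancer.

4. Normalization or genotyping is biased. A reference gene inside the deficiency inflates the result, as does scoring two-copy embryos as carriers. Use absolute counts or unlinked references, and confirm genotypes by nascent transcription sites or a marked balancer.

Check the reference and copy number first, then run reciprocal crosses for both lesions alongside a wild-type cross. Use lesion/+ parents to remove the balancer, and measure both one-copy and two-copy offspring. If the discrepancy disappears with paternal transmission, it is maternal. If it persists in both directions, only in carriers, it is zygotic and linked to the lesion, so proceed to mapping.

If mapping finds nothing, examine the targeted allele. A retained marker cassette or an unrecognized enhancer could influence the remaining copy, so excise any cassette and test an independent deletion. Meanwhile, report compensation from the paternally transmitted targeted deletion relative to its wild-type siblings, using at least three independent collections.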